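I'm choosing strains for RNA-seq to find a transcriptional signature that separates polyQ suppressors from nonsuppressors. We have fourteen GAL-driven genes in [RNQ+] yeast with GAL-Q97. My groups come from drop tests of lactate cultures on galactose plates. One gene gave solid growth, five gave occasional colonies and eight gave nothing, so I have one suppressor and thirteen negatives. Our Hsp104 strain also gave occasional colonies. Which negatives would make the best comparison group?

Settle the labels before sequencing, because your negatives may include real suppressors that would blur the signature. Q97 aggregates before many co-induced proteins can help, and your sparse Hsp104 spots suggest that happened here. Compare colony counts for those five genes with empty vector, as a recurring excess argues for activity.

Then rebuild all fourteen strains and both controls from one [RNQ+] stock. Grow independent transformants in selective lactate at 30°C and, crucially, transfer half of each to selective 2% galactose overnight. Plate both halves at equal density in tenfold steps on selective galactose and glucose. Preculture killing may make the glucose spots unequal.

Label a gene a suppressor if it repeatedly gives even growth above vector after preinduction, holds up on retransformation and preserves Q97 expression. Take comparators from genes that fail both ways. The timing is only lightly tested, so verify that Hsp104 rescues uniformly while vector stays inhibited.

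Finally, fractionate Rnq1 and match culture histories. Delayed rescue probably involves seed loss, so your signature could partly reflect prion status.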